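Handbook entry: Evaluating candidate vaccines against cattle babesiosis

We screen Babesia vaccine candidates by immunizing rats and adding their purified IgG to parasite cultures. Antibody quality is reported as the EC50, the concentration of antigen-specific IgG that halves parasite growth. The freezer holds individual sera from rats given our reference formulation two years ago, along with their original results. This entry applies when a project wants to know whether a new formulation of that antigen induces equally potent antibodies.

Potency per microgram of specific IgG can differ between cohorts given an identical vaccine. Stored serum carries its cohort's potency with it, so assaying it again cannot remove that difference. Shifts of two- to threefold are possible in rabbits. The evidence is thin, the cause is unknown, and the size in rats needs checking as in step 7.

1. **Immunize a fresh reference group.** Randomize one batch of rats among candidate, reference and negative control. Use one facility, one period and equal intervals from final dose to bleed, repeating the reference's original regimen. This step matters most, because it separates vaccine from cohort.

2. **Size the groups before ordering.** With between-rat standard deviation s of log EC50, n rats per group and Student's critical value t, the confidence half-width is t × s × √(2/n). Keep it well below the log of your prespecified equivalence margin, or the result may be inconclusive.

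3. **Quantify all samples together.** Use one tag-free antigen so that anti-tag antibodies are not counted. Convert ELISA units to mass by regression against affinity-purified specific IgG.

4. **Titrate every rat's purified IgG.** Balance groups across plates to spread plate effects. Run individual archived samples as a separate bridging group, since pooling them with the fresh reference would bring the bias back.

5. **Obtain one EC50 per rat.** Multiply each well's total IgG concentration by that rat's specific-to-total ratio, then fit a four-parameter logistic curve against log concentration. Report rats that never approach 50% inhibition as lower bounds, because omitting them flatters their group.

6. **Compare concurrent groups only.** Report the geometric mean EC50 ratio and its confidence interval. Equivalence requires the whole interval to lie within the margin.

7. **Use the archive for diagnosis.** Disagreement with its original results suggests measurement drift or storage damage. If those agree, a gap between archive and fresh reference suggests a cohort or vaccine-lot effect.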